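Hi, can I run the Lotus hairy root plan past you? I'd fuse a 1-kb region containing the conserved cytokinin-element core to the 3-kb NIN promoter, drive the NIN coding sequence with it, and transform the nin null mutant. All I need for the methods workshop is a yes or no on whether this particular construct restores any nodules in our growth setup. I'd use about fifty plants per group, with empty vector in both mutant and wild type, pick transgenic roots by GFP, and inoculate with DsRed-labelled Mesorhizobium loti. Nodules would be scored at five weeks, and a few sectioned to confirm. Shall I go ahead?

The comparison that carries your answer is between mutant roots with the construct and mutant roots with empty vector. Both go through wounding, Agrobacterium infection, GFP selection and inoculation, so the altered hormone balance of hairy roots is common to both. A nin null should make no nodules, which leaves little background against which to mistake a rescue.

Could the construct produce something that only looks like a nodule? Extra copies or a favorable insertion site could misexpress NIN, and that can drive cortical divisions and uninfected swellings that the empty vector would never cause. A count of bumps alone would be vulnerable to this. Your DsRed rhizobia and sections, however, will distinguish colonized nodules from empty structures or surface bacteria.

What about the wild type, which makes NIN from its native locus while the mutant depends on a shortened, rearranged promoter? The construct may give weaker or later expression, and the wild-type group cannot tell you which regulatory pieces are missing. That would matter if you were claiming full complementation or testing whether the cytokinin element is necessary. For your question, the wild type need only show that transformed roots nodulate with this inoculum under your conditions, and it does that job. A promoter-only group would answer something you haven't asked.

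Variation among independently transformed roots could hide an occasional rescue in a small experiment. About fifty plants per group gives a reasonable chance of seeing one, and five weeks allows for some delay relative to wild type. Untransformed roots on the same plants are excluded by GFP, and in the mutant they should not nodulate anyway.

Infected nodules with the construct and none with empty vector would be a yes. None in either mutant group, alongside a well-nodulated wild type, would be a no for this construct in your setup at five weeks. Either result serves the workshop, so go ahead as planned.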